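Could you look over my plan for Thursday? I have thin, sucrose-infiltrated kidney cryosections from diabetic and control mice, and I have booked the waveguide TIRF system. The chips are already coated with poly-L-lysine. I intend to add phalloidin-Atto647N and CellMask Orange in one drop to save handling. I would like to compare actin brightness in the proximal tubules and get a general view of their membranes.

Use two chips per mouse, carrying consecutive sections. That shared drop would leave intense spots that can inflate your actin readings. The combination is responsible, so keep your Atto647N.

Stain one chip with phalloidin at 1:100 and the other with CellMask at 1:2,000, each in PBS for 15 minutes at room temperature. Wash separately, twice for 5 minutes. CellMask sticks to chips, so run light through the waveguide until its background stops falling, then image. Support for this is only qualitative, so check that the chip around your actin section is spotless.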